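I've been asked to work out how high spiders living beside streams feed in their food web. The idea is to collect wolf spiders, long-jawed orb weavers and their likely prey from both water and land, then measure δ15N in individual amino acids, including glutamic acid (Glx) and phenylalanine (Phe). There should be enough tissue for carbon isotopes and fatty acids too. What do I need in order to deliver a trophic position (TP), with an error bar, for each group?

My biggest decision is how to count the last feeding step. The standard equation credits each transfer with about 7.6‰ of Glx−Phe widening, but these spiders appear to add much less. Taking 1.89‰ as the working value, I'd lose three quarters of a level by treating them like other consumers, and more replicates wouldn't recover it. So the spider gets a term of its own.

First I need f, the fraction of dietary protein that traces to algae rather than C3 plants, for prey as well as spiders. I'll confirm that the aquatic prey depend on algae, then combine essential amino acid δ13C with fatty acids to estimate it. Missing f by 0.1 costs me about 0.15 of a level.

Each group then gets its producer baseline:

β_mix = 3.4 × f − 8.4 × (1 − f)

I mustn't tune this so that the prey land on TP 2. Common bank detritivores and some supposed herbivores score half to one level above that, perhaps through microbial steps and omnivory, and tuning would wipe that out.

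For the insects, I'll use the ordinary form:

TP = 1 + (δ15N_Glx − δ15N_Phe − β_mix) / 7.64

For the spiders, I'll remove their small increment and count it as one whole level, which assumes a single spider step in the chain:

TP = 2 + (δ15N_Glx − δ15N_Phe − β_mix − 1.89) / 7.64

This lifts every spider equally, so their ranking stays put while their height above the prey changes.

That leaves the error bars. The size of the spider step is uncertain, so it belongs in a simulation along with f, the measurements and the other constants. I'll use standard deviations of 1.39‰ for the spider step, 0.6‰ for ordinary steps, 0.9‰ for algal β and 1.6‰ for plant β. I'll recalculate TP on each draw and report each group's mean and interval, with the separate term applied to all the spiders.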